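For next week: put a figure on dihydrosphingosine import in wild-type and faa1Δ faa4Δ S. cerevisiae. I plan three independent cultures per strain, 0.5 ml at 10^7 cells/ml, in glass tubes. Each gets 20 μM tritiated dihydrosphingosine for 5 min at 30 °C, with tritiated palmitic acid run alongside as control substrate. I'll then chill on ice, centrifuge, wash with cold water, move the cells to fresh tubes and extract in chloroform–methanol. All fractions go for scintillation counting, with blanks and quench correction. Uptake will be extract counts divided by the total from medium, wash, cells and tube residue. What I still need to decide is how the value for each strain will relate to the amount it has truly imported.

The obvious reading is that the extract's share of the counts equals the fraction imported, since medium, wash and glass are all accounted for.

However, chloroform–methanol also recovers anything stuck to the outside of the cells. Dihydrosphingosine is a poorly soluble, partly cationic lipid that binds the wall and outer membrane leaflet, and cold water will remove it poorly. Each tube holds 10 nmol, so just 5% sticking would add 0.5 nmol, which could rival five minutes of import. Similar binding in both strains would not cancel in a ratio: true imports of 15% and 3% would read as 20% and 8%, shrinking a fivefold difference to 2.5-fold. Palmitate binds differently and cannot correct for this.

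I'll wash with cold medium containing about 1 mg/ml fatty-acid-free BSA and subtract an ice-cold, zero-time sample for each strain. As originally planned, each value would be import plus surface binding, overstating import in both strains and probably understating any fold defect in the mutant.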